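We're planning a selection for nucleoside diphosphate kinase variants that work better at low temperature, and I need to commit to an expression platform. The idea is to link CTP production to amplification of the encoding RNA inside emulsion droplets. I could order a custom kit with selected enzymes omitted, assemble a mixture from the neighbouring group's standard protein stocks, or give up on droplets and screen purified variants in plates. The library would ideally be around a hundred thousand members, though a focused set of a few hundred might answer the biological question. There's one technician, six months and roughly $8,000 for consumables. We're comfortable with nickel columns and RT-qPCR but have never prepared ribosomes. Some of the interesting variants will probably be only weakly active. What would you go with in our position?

I'd screen a few hundred purified variants in plates. Trace NDK in standard stocks, plus side activity from regeneration enzymes, could swamp weak variants in droplets. Fixing that can mean repurifying the proteins and washing the ribosomes, which may lower translation yield and consume your six months.

- Spend the first month validating wild type, an inactive histidine mutant and empty vector, ideally in an ndk deletion strain, since host subunits can co-purify.
- Grow 1 mL cultures, purify on nickel resin in 96-well format and normalise for protein.
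- Measure rates with ATP and CDP at 10 and 30 °C using pyruvate kinase/lactate dehydrogenase coupling. Subtract no-NDK blanks, since pyruvate kinase also accepts CDP, and confirm hits by HPLC.

If you later need the full library, choose the custom kit, without NDK or trigger factor, a dispensable chaperone that can carry NDK activity through purification. First check its background CTP formation and that it enriches wild type from a 1:100 mixture with the inactive mutant.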